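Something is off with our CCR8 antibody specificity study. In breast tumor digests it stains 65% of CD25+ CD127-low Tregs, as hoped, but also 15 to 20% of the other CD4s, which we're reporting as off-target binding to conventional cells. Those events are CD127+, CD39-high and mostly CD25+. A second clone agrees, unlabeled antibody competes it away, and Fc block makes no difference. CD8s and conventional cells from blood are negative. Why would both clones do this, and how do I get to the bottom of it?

Both clones are most likely binding real CCR8, on Treg-like cells that your gate is calling conventional. CD25+ CD127+ CD4s are mostly conventional in blood, but in breast tumors they can share the activated Treg program, including FOXP3, CD39 and CCR8. Two clones agreeing, no Fc block effect and negative CD8s all argue against stickiness, although competition alone only shows saturable binding. I'd stop reporting this as off-target for now.

The other real possibility is activated or Th2-like conventional cells expressing CCR8. That would still be on-target, but it matters if the antibody is meant to deplete. A shared cross-reactivity is a distant third.

The quickest test is to add FOXP3, Helios and CTLA-4 to the next digest. Stain CCR8 before fixation, then use a transcription factor buffer kit, with a viability dye, tight singlet gates and a CCR8 FMO. Compare the disputed cells with CD127-low Tregs and CD25-negative CD4s from the same tumor. FOXP3 and Helios near Treg levels support misclassification, while dim or absent FOXP3 without the other Treg markers suggests conventional cells. Meanwhile, backgate your existing files to see whether these events form a continuous tail from the Treg population, and check CD127 compensation while you're there.

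To confirm, sort those three populations and run CCR8 and FOXP3 qPCR on a few thousand cells each. CCR8 transcript that tracks the staining supports on-target binding. If identity remains unclear, use FOXP3 TSDR methylation, remembering that pure Tregs from women read about 50% demethylated. You can also stimulate for five hours with PMA/ionomycin and brefeldin A, since Tregs make little IL-2 or CD40L.

For the specificity claim itself, the strongest evidence is loss of staining after CCR8 knockout in expanded tumor CD4s, alongside CCR8-transfected and parental cells, with CCR4 transfectants as a related-receptor control. Only staining that survives knockout deserves to be called off-target.

Then recalculate separately for CD25+ CD127-low, CD25+ CD127+ and CD25-negative cells, with the last as your conventional reference, and report any FOXP3-negative, CCR8+ cells too. If the markers agree, call the double positives Treg-like, since their stability and suppressive function are uncertain. I'd expect your 15 to 20% to fall substantially.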